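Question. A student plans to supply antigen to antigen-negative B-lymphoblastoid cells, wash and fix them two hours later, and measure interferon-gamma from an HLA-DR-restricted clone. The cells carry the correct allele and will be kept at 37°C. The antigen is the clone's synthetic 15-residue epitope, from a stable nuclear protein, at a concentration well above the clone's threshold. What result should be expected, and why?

Model answer. The interval between providing an input and measuring the output is short, which matters if an intermediate must first accumulate. When cells are induced to make a stable nuclear protein, this delays class II presentation by days. Induction therefore underestimates replenishment, which is instead measured after 20 minutes of stripping at pH 3.1 on ice.

That delay requires a protein that has to be made, accumulated and processed. None is involved here, because the ready-made peptide binds HLA-DR directly, whatever the location of its parent protein. Two hours is an ordinary loading period. The student should pulse, wash and fix as proposed, and expect clear interferon-gamma release above that seen with unpulsed cells.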